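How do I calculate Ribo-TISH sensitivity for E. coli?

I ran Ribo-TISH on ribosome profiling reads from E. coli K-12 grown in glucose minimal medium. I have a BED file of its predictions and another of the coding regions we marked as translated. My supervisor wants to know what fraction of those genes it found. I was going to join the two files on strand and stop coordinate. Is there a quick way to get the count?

Best answer: That join can greatly inflate sensitivity. In bacteria, Ribo-TISH often reports short fragments inside genes, and even a tiny in-frame fragment shares its gene's stop. Require the gene and one prediction to cover at least 70% of each other:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b predictions.bed | wc -l`

Divide by the number of translated genes for your main result. Also report it with `-f 0.01` and `-f 0.9`. If sensitivity falls steeply as the threshold rises, inspect the lost genes in a genome browser for nested fragments.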